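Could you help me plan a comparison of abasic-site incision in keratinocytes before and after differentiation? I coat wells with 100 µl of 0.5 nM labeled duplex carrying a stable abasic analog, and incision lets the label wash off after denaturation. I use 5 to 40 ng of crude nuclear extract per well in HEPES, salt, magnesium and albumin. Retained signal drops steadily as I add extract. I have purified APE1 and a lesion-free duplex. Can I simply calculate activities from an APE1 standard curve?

Yes, the ordinary calibration suits your experiment. Crude extract can cause trouble on these plates at loads above roughly 0.5 µg per well, as often used for glycosylases. Its DNA-binding proteins then seem to cover the substrate, and competitor DNA is needed. Your largest load is 40 ng, more than tenfold below that approximate level, and incision increases with extract as it should. You can proceed with your present buffer.

1. On each plate, run a dilution series of APE1 extending from no enzyme to complete incision. Use the same buffer, temperature and incubation time for standards and samples.

2. Assay each extract at 5, 10, 20 and 40 ng in replicate wells, placing both cell states on the same plate.

3. Include lesion-free wells with 40 ng of each extract. They should retain their label. If they do not, general nuclease activity is contributing and must be dealt with first.

4. Stop the reactions after equal times, then denature, wash and read all wells identically.

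5. Fit the standards to y = A·exp(−Bx) + C, with y as retained signal and x as APE1 activity. The fit gives the signal span A, the decay constant B and the residual signal C.

6. Obtain each sample's activity from x = −ln[(y − C)/A]/B. Leave out wells close to C, because nearly exhausted substrate says little about how much enzyme was present.

7. Plot activity against protein and take the slope over the proportional range. If an extract reaches the plateau too early, dilute it further.

8. Compare slopes between undifferentiated and differentiated cells, treating independently prepared cultures as your replicates. Report the results as APE1-equivalent units per microgram of nuclear protein.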